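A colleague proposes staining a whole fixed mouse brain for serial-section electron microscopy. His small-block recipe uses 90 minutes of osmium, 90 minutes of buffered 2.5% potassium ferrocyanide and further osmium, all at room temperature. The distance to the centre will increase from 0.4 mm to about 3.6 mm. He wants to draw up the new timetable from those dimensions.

A quick calculation would multiply every time by 81 and wrongly prescribe about five days of room-temperature ferrocyanide.

**1. Why is that a poor prescription?**

The rule t₂ ≈ t₁(x₂/x₁)², relating time to penetration depth, is a guide for the first osmium bath. It does not automatically extend to ferrocyanide, which removes osmium from the outer tissue inward. Very long exposure can disintegrate the brain, although the five-day figure for this comes from just one case.

**2. Would a short bath or a 12-hour cap solve the problem?**

No. Ninety minutes can leave gradients even in 2 mm blocks, which can stain well with 17–22 hours at room temperature and subsequent osmium. Losing metal does not by itself mean losing final contrast, and 12 hours should not be treated as a limit.

**3. What timetable should he use?**

He needs a complete protocol validated for whole mouse brains. One combines long rinses with 48–72 hours of ferrocyanide at 4 °C. He should adopt such a protocol from beginning to end, keeping its temperatures and rinses along with its times.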